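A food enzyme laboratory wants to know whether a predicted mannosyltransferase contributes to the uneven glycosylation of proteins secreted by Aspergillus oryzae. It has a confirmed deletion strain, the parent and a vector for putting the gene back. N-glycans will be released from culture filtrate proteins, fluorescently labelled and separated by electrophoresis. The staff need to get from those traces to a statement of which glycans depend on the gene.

First find a medium in which the parent makes the product. The reason follows from what builds a peak:

Parent signal = medium background + other enzymes' products + this enzyme's product.

Ideally, deletion removes only the last term, so in a shared medium:

Parent signal − mutant signal = this enzyme's product.

Background cancels, but the product requires both a working enzyme and its expression. If either is missing, the difference is zero, however clean the medium. This is probably why Aspergillus fumigatus shows Och1-dependent glycans in Sabouraud broth and none detectable in minimal medium. Forcing expression separates the two explanations, which gives the procedure.

1. Complement the deletion using a constitutive promoter such as gpdA. This positive control may exceed natural levels.
2. Pilot all three strains in several media, since Sabouraud may not induce this gene. Include minimal medium and Sabouraud, made with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre at pH 5.6. Avoid yeast extract, which supplies mannoproteins. Start with three days at your usual growth temperature.
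3. Use one batch of each medium so that background is shared, and process an uninoculated portion to see it.
4. Profile total secreted protein, since an unchanged gel band for one enzyme is inconclusive.
5. Locate the cores with Man5 to Man9 standards, then search for extra peaks, continuing well past Man9.
6. Accept peaks that occur in the parent, are missing from mutant and blank, and return with complementation.

If only the constitutive strain gives extra peaks, the enzyme is active and induction is probably lacking, so try further media. If all three agree, check expression and consider redundant enzymes. Finally, confirm any proposed outer chains by mass spectrometry and mannosidase digestion, because migration establishes neither composition nor linkage.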